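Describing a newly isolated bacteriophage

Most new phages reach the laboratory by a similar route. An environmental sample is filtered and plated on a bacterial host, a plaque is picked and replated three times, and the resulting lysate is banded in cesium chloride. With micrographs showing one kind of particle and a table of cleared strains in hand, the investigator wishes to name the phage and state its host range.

Both claims must wait for sequencing. Gradients sort by density, microscopy distinguishes size and shape, and plaque picking assumes that phages separate independently. Two phages with dissimilar genomes can pass all three checks and recur together in single plaques. Since their stock could lyse the hosts of either, the interim description should read, "The stock showed one morphotype, cleared these strains and may contain several phages."

1. Sequence the stock actually used in the assays. Treat the particles with nuclease to remove free DNA before extraction, and assemble all clean reads de novo. Above all, inspect every viral contig, since selecting the best one conceals any others.

2. Count the complete genomes. Separate circular assemblies, each with its own terminase, portal and capsid genes, indicate separate phages. Compare their coverage and search unmapped reads for a scarce member. If deep sequencing gives one genome that explains essentially all viral reads, accept one phage within the detection limit and omit the mixture tests.

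3. Where there are several genomes, design primers unique to each, for instance in the large terminase gene. Test lysates from several fresh single plaques, then propagate and resequence any carrying just one marker. If the markers always occur together, report co-occurring phages.

4. Search for integrases, repressors and excisionases, and run the same PCR on uninfected host cells to check for a resident prophage. Lysogeny genes alone do not explain why two phages coexist.

5. Verify productive infection of every cleared strain by dilution plating or a rise in titer. For a mixture, add genome-specific quantitative PCR to learn which member increases over the inoculum, because plaque counts cannot identify it.

The evidence is narrow, showing that purification can fail but not how often or why. Exaggerated host range is an inferred risk, and the coverage, prophage and quantitative PCR checks are reasoned precautions.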